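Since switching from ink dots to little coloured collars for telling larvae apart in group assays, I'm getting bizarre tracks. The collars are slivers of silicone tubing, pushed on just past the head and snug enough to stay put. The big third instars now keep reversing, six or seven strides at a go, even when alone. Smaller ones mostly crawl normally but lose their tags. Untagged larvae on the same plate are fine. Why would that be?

The collars are almost certainly triggering the reversals. Constricting a third instar's thorax induces runs of backward crawling, and tying a filament of dental floss there is a way to get them on purpose. Like the floss, a snug ring is a stimulus the larva can't back away from. Big larvae get squeezed, while on small ones the same tubing is too loose to press or stay on. Normal untagged larvae and reversals in isolation argue against the plate or social effects.

To confirm it, film a few large larvae before collaring, with the collar on, and a few minutes after removal. Include some whose collars you fit and immediately remove, to control for handling. If they stay abnormal afterwards, suspect injury from fitting or a sharp cut edge.

For identification, I'd go back to ink dots on blotted cuticle, or feed dyed yeast paste for colours that last through a short assay. Wider or more posterior collars might reduce the reversals, but anything tight enough to stay on may alter crawling. Leave the collared runs out of your group analysis, including those of the small larvae.

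Do keep the videos and note the tubing size, though. Six or seven consecutive backward strides are hard to get with a poke, so this could be a useful way to study reverse crawling.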